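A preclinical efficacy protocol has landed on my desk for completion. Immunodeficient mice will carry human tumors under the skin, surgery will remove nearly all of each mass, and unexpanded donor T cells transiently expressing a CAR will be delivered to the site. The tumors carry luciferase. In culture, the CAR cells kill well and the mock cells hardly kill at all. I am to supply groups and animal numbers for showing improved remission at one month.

A quick calculation from the culture data would assume few control cures and call for far too few mice. In this setting, unexpanded mock cells can clear roughly 80–100% of tumors, possibly through alloreactivity or very high local effector-to-target ratios. An active CAR could look useless at one month.

I will start by budgeting for 85–90% mock remission. For 80% power at two-sided 5% significance, each arm needs about 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice, with p₁ and p₂ the remission rates. Distinguishing 95% from 85% takes about 140, and that advantage may not exist.

My most important decision is therefore to make early tumor burden primary and remission secondary. Transient CAR cells act during days 2–8, while control regression begins around day 8. I will image after resection and every two days through day 8, comparing changes in log bioluminescence with same-donor mock cells. This needs about 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of the change and Δ is the difference sought. If they are equal, I need 17.

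I will also propose about five days of expansion, which tends to reduce background remission and potentially fatal graft-versus-host disease. Even then, about half the controls may clear.

Enrollment needs a postoperative imaging cutoff, because remission is achievable with about a tenth of the tumor left, whereas leaving a quarter makes progression likely.

For each donor, a pilot will estimate σ, the duration of CAR expression and the onset of mock regression. The early window rests on two doses of expanded cells, so I must verify it for our regimen and fix it before the main study.

Finally, I will include saline and irrelevant-CAR arms. Targeted cells must separate early from both T cell controls, since beating saline does not establish CAR activity.

These planning rates rest on few animals and donors in one model. I will not apply them to bulky or intracranial tumors, systemic delivery or immunocompetent hosts.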